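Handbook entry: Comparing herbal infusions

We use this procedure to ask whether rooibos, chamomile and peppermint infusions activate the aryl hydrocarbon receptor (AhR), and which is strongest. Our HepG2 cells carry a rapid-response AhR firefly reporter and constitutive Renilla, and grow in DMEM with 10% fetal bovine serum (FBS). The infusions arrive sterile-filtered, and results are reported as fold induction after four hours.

A plate dosed in fresh medium could make an active infusion look inactive. Even dark-stored DMEM can drive the reporter a few hundred times above phosphate-buffered saline (PBS). FBS unpredictably removes anywhere from a third to nearly all of that signal, so replacing the medium matters most.

1. Seed a 96-well plate in normal medium the day before, so cells can attach.
2. Prepare treatments in warm calcium- and magnesium-free PBS to keep background low. Start infusions at 10% by volume, and pilot dilutions to avoid toxicity and saturation.
3. Match solvents throughout, for example at 10% water and 0.1% DMSO, so they cannot explain differences.
4. Include vehicle, infusions and a known agonist in at least triplicate, with and without 10 µM CH-223191. Suppression by this antagonist supports AhR dependence, although incomplete suppression does not exclude it.
5. Aspirate, rinse gently with PBS to clear residual medium, and add 100 µL of treatment per well.
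6. Incubate for four hours at 37°C. Check attachment, because cells loosen without calcium, then aspirate gently and lyse.
7. Divide firefly by Renilla to correct for cell number, then by the mean vehicle ratio in the same fluid.
8. Repeat key comparisons in pure adult human serum, which also has low background. Rankings can reverse between fluids, so name the fluid with each result.
9. Confirm hits through CYP1A1 mRNA in either fluid. Use serum for CYP1A1 protein, which may be undetectable in PBS, and for long exposures, which need nutrients.

The evidence is limited to carcinoma lines with few replicates. Check our baseline on several days using vehicle in PBS, human serum and medium, with and without antagonist. Look for a low, steady signal that the antagonist barely reduces. Do not claim fine rankings or effects in tea drinkers.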